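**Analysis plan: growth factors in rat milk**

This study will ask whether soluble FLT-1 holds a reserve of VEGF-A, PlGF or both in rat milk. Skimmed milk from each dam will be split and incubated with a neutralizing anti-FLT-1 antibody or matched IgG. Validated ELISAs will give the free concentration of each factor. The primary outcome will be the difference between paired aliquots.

**Qualification.** An unchanged concentration could reflect either little bound ligand or failure to release it. With immobilized mouse FLT-1-Fc, AF471 lowers the signal from preloaded VEGF-A but not from PlGF-2. We will therefore check each rat ligand separately.

Receptor-Fc and identically blocked Fc-only wells will receive 2 ng/ml ligand for two hours at room temperature. Antibody or IgG will follow for six hours, at doses bracketing that used in milk, with ligand maintained. Washed wells will be read within the linear range, and Fc-only signal will be subtracted to account for sticking. A ligand will qualify if IgG wells show clear receptor-dependent signal and the working antibody dose removes most of it.

**Fallback.** For other ligands, we will first try mammary FLT-1 knockdown, verifying protein loss.

**Is the fallback certain to work?** No. Receptor depletion raises free VEGF-A in mouse eyes, but whether it exposes a PlGF pool is unsettled, and milk may behave differently. We will reserve aliquots for measuring complexes directly.

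**Decision rule.** A flat result for an unqualified ligand will be reported as inconclusive and sent for these follow-up tests.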